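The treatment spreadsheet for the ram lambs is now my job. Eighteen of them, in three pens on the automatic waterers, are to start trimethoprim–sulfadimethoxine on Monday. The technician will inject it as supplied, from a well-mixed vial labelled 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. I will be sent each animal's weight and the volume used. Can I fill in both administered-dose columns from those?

I would distrust the label ratio if concentrated stock were being pumped into the waterers. Most trimethoprim can go missing that way while sulfadimethoxine looks fine, and I'd need trough assays of both.

These lambs get undiluted product by needle, so the vial's proportions are what they receive. Sulfadimethoxine in mg/kg is millilitres times 200, divided by weight, and trimethoprim is one fifth of that. Plasma proportions will differ, but my columns ask only what was given. I'll enter both formulas using the label.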